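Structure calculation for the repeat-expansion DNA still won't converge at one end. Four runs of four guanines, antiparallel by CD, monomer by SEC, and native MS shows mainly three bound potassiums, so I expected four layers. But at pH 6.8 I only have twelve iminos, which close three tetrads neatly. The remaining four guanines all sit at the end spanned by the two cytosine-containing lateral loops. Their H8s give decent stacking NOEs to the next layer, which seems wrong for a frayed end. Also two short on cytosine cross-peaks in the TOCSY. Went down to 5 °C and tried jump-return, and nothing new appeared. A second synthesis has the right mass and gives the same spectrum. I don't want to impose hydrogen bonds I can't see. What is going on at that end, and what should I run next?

My best bet is that the fourth tetrad is there, but the loop cytosines are broadening its iminos away. Three potassiums and the stacking NOEs both support four layers. H5 and H6 don't exchange with water, so, barring overlap, the missing cytosine cross-peaks point to motion or protonation. Cytosines from the two loops may pair over that tetrad, which raises their pKa. Near neutral pH, switching between C·C+ and C·C on the microsecond to millisecond timescale can then erase all four iminos. Jump-return can't fix that, and cooling may not freeze it out.

Run a 1D pH titration from 6.8 to about 4.5 in steps of 0.3, at 25 °C and constant potassium. Don't reanneal between points, since that can change the fold. Look for four new guanine iminos, integrating against a resolved single proton because they may overlap. Then cool to 5 to 10 °C and look for a C+ imino near 15 to 16 ppm and cytosine aminos around 9 to 10 ppm, though a mobile pair may show neither. Widen the window and move the jump-return maximum to about 13.5 ppm so you catch both kinds of imino. Check that the original twelve peaks and the CD change little, then back-titrate, because acid can favour a different fold.

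If the peaks appear, repeat the TOCSY and collect water NOESYs at about 80 and 250 ms. Imino to H8 NOEs around the tetrad would justify your hydrogen bonds. Calculate using restraints from that pH alone, and report it as the structure at that pH.

If nothing appears, the next candidate is an end switching between conformations regardless of protonation. Try 25 to 45 °C, since warming may sharpen the cytosines, though not necessarily the iminos. Less likely, the guanines stack without pairing. Substituting inosine at each position and comparing melting temperatures can help test that, as losing a tetrad amino group is usually costly.

Meanwhile, check those four glycosidic angles from the H8 to H1′ intensities at short mixing time, since one wrong syn or anti assignment can prevent convergence. If the iminos never show, use only the observed NOEs and torsions, and report that end as less well defined.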